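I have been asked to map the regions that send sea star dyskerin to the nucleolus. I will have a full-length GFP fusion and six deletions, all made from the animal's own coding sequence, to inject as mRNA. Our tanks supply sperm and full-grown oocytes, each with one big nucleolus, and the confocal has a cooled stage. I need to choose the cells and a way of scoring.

The obvious worry is that the fusion won't recognise sea star partners, but the sequence comes from the same species, so a mismatch isn't at issue.

What gives me pause is that the handiest cells would require fresh protein to enter something already complete. Such an assay reports vacancies as much as affinity. Where the original components hold their places for a long time, a perfectly good replacement has nowhere to bind.

Here the big oocyte nucleolus is the completed structure, and my fusions are the replacements. If it admits none of them, all seven will look alike. I might decide that every deletion destroys targeting, or throw away a sound set of clones.

This is a real problem in Xenopus. Tagged Gar1 and Nhp2 gather in oocyte nucleoli, yet dyskerin and Nop10, from the same complex, don't detectably do so, probably because the existing cores rarely exchange. Dyskerin does gather in the nucleoli of frog embryos. I can't assume that sea stars behave identically, so I need a pilot.

I will put the full-length mRNA into both oocytes and fertilised eggs, with tagged fibrillarin as a positive control, and image the embryos once nucleoli are visible. I will divide background-subtracted nucleolar intensity by nucleoplasmic intensity. The deletions go only into cells where the full-length fusion scores clearly above one, and I expect those to be the embryos.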